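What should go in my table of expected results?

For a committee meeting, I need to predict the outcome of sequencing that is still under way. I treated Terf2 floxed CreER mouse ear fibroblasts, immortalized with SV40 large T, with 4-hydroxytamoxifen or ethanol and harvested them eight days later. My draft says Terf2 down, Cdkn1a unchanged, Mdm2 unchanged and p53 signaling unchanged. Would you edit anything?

I would change the last three entries. Put Cdkn1a clearly up, potentially among the strongest hits, and p53 signaling up. Put Mdm2 up as well, with less certainty about how much.

Presumably you wrote "unchanged" because large T inhibits p53. It does so well enough to let unstressed cells divide indefinitely, but the gene is still there. Losing TRF2 turns many chromosome ends into damage signals for days, which probably activates enough p53 to drive transcription. Expect the cells to stop proliferating too. Do check that your line has no known Trp53 deletion or inactivating mutation, as that would change the prediction.

Leave fold changes out of the table. The evidence for this behavior is narrow, and large T may still dampen the response. You can get your own estimate before the meeting by running qPCR on leftover RNA against the ethanol samples. When the reads arrive, test the ranked genes for Hallmark p53 enrichment and look for Mdm2 and Gdf15 rising alongside Cdkn1a, which alone does not establish p53 activity.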